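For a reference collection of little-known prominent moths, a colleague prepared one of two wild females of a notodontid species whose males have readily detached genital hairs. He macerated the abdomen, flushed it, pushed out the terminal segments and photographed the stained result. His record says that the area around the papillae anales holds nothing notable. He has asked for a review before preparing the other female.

His images cannot show what was there before handling. In Mimallonidae, extension can drive most of the loose, apparently male-derived setae from a female's terminal pouches. The evidence is one specimen from another family, but these shedding males justify checking.

He should photograph the remaining female from above and below while she is retracted, unbrushed and unflushed. He should then extend her gradually, keep each side's discharge separately, rephotograph her and compare any setae with the male hairs. If neither pouches nor lodged material appear, his usual preparation can continue.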